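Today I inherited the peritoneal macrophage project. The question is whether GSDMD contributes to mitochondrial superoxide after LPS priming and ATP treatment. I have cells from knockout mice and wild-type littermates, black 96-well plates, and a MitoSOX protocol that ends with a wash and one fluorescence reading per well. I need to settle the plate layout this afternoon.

Wild-type cells will burst and stop contributing, which could make higher ROS look equal to the knockout's. I will therefore run every condition with and without 5 mM glycine, from an hour before ATP through the final read. It prevents rupture while sparing GSDMD pore activity. Before staining, I must see wild-type LDH release drop to about knockout levels, since protection with ATP needs verifying. Otherwise I will shorten the exposure. After normalizing to matching unstimulated wells, a wild-type lead that emerges with glycine would point to a masked GSDMD contribution.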